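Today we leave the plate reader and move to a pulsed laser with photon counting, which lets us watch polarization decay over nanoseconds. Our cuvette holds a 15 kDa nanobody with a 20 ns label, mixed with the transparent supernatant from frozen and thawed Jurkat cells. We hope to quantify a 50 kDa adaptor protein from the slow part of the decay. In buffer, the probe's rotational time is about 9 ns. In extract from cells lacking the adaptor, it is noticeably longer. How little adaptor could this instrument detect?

Before you answer, ask what else came out of those cells. DNA and RNA stay in solution after spinning, however transparent the tube looks, and they are your first suspect. They can thicken the solution or bind a positively charged dye. Better timing helps you separate prompt scatter, but a probe that really turns slowly looks slow on every instrument.

Remember that the time-averaged anisotropy is r = r0/(1 + τ/θ), where r0 is about 0.4, τ is lifetime and θ is rotational time. We expect 0.12 free and 0.26 bound. Stretch the free probe's θ to 13.5 ns and it gives 0.16. That offset is a quarter of your window, and subtraction will not buy the range back.

So you change the sample. Give the cells three freeze-thaw cycles in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Add a Benzonase-type nuclease, which uses that magnesium to cut both polymers. At 50 million cells per mL, begin with 90 minutes at 37 °C, going colder for a fragile target. Centrifuge for 20 minutes at 20,000 × g and 4 °C, give the supernatant 10 minutes with probe, and record.

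Now put an irrelevant nanobody with the same dye into buffer, digested extract and extract incubated without enzyme. Push the digestion until its decay stops changing, and blot to show that the adaptor is still whole and soluble. Viscosity is only a suspected explanation, so call whatever disappears nuclease-sensitive background. If something remains, examine probe-free extract for optical background, and after that look for nonspecific binding.

Finally, calculate the time-averaged anisotropy and subtract the matching control. Calibrate below saturation with recombinant adaptor in equally digested knockout extract, holding total extract constant. Take the standard deviation of digested, adaptor-free blanks, multiply by 3.3 and divide by the slope. That is your detection limit.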